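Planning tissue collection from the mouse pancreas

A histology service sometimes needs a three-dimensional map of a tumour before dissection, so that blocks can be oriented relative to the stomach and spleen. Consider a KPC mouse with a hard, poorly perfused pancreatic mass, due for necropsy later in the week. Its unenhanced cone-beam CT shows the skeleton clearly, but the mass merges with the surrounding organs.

Poor perfusion does not exclude slow contrast uptake. The liver agent Fenestra LC shows mainly vessels after an hour, yet gathers in spontaneous KPC tumours over the following day. Administer the supplier's dose intravenously and image about 24 hours later. Map the whole heterogeneous mass, from its faint areas to those resembling liver, separating it from neighbouring organs by form and position. A postponed necropsy may need no second injection, as contrast can remain for six days. Because this behaviour is only sparsely documented, confirm it by scanning the specimen beside liver and kidney.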